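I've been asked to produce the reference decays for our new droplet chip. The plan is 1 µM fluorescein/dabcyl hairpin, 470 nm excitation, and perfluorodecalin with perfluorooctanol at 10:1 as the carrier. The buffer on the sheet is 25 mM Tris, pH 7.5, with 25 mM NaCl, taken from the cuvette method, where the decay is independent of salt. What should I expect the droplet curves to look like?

That independence was established with hardly any of the sample near a boundary, and I'm about to give it a lot of boundary. Showing that something doesn't matter in bulk tells me little about whether it matters beside another phase.

So I shouldn't expect a copy of the cuvette curve. With this probe and oil, low salt distorts the droplet decay, probably through the interface. I can't work out whether it will be faster or slower, or by how much. If I filed it as the reference, later fits would inherit the error.

I'm tempted to argue that salt screens repulsion from the surface, encourages sticking and should be kept low. But that gets the trend backwards. It is adding salt that brings droplets into line with the cuvette, for reasons still unresolved.

I'll change the sheet to 150 mM NaCl, keep the Tris, include 0.2 mM MgCl2, and feed that to every aqueous inlet. Then I'll run hairpin and annealed duplex in both formats. I expect hairpin lifetimes to agree within 10–20% and amplitude fractions within about 0.03. If they don't, I'll keep raising the salt in both before saving any references.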